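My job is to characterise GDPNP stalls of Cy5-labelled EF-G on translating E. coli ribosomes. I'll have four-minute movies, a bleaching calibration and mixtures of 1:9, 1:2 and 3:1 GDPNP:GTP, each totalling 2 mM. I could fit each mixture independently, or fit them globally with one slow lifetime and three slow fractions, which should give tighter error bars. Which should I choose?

Sharing a parameter declares that the thing I'm varying can't touch it. That would be fair if each enzyme kept its first nucleotide until it left. But if the site reopens during a stall, the solution gets another say: usable substrate ends the wait, and more analog extends it.

A global fit would force my short 1:9 stalls and my long 3:1 stalls onto one compromise value, too high for the first and too low for the second. Some of the mismatch would leak into the fractions, and those tight error bars would surround a lifetime I had wrongly declared constant.

Independent fits it is. EF-G's long events grow severalfold in duration over this range while also becoming more common, probably because it gets free by exchanging GDPNP for GTP while still on the ribosome. I'll add a GTP-only control, fit two exponentials to each mixture by maximum likelihood, correct for bleaching and censor truncated dwells. Then I'll plot slow fraction and slow lifetime separately against ratio. A rising fraction alone would fit an intrinsic lifetime, while a rise in both would support exchange and mean quoting three lifetimes, each with its ratio.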